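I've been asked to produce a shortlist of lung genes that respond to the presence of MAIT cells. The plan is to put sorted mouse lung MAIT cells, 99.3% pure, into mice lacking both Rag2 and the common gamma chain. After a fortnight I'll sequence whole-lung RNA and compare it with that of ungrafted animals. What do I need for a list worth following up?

My list would partly reflect conventional T cells, which approach a tenth of such grafts by then. I'll clear them with anti-CD4 plus anti-CD8, 0.1 mg each intraperitoneally, on days 2 and 5. The established graft still includes CD4+, CD8+ and double-negative MAIT cells.

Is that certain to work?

It makes conventional T cells undetectable, with little change in eventual MAIT frequency, but unchanged subset numbers aren't guaranteed. I'll first compare purity and absolute subset counts with untreated recipients. If those hold up, I'll sequence treated recipients against antibody-only controls.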